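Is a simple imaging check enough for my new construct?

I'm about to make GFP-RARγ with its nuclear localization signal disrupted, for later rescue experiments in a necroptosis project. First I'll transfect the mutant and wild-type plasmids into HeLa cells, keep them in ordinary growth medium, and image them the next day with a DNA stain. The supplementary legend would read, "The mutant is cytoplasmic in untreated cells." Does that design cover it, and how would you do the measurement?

Best answer: Go ahead with the mutant, the wild type and the DNA stain, just as you propose. Imaging a nuclear paralog becomes necessary when a death stimulus moves a protein and you want to call the release selective, or to argue that different stimuli act by one route. Your cells stay in growth medium, and your legend describes where a construct resides. The wild type is the right comparison for that.

Here is how I would do it.

1. Plate the cells on glass at a density that leaves their edges easy to see.

2. Transfect parallel wells with equal amounts of the two plasmids, using the same backbone and tag position. Keep a well untransfected for background.

3. The next day, stain the DNA and image all wells in one session. If you fix them, process them together.

4. Focus through the middle of the nuclei and use the same unsaturated settings throughout. Take a transmitted-light image to help with cell boundaries.

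5. Select healthy interphase cells within a similar range of moderate GFP brightness for both constructs. Set that rule before looking at localization.

6. Draw the nuclear region from the DNA channel and a cytoplasmic region outside it. Subtract background from each mean intensity, then divide the cytoplasmic value by the nuclear value. A ratio above one means that the signal is more concentrated in the cytoplasm.

7. Repeat with independent transfections as you normally would, and plot the ratios beside representative images with scale bars.

If the wild type is mainly nuclear and the mutant is mainly cytoplasmic, use your legend as written and move on to the rescue experiments.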